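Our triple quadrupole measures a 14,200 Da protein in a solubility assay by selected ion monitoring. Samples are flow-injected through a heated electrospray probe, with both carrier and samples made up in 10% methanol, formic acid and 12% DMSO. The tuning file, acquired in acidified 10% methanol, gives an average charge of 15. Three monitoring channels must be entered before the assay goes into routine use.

A protein's charge envelope depends on the solvent being sprayed. Although DMSO evaporates slowly, 5–15% can lower charge even after acid unfolding, so channels copied from this tuning file may sit on fading peaks.

1. Multiply the tuning average by 0.85–0.9 to get a starting estimate. Here that gives about 13, suggesting 12+ through 14+.
2. Scan the entire envelope of a control in 12% DMSO, using the assay solvent and source settings. This matters most, because the estimate has a narrow basis and laboratories disagree about the effect.
3. Calculate Σ(zI)/ΣI from the charges z and intensities I to see how far the average has moved.
4. Take the three neighbouring states with the largest total. They should include the tallest peak, and moving one charge either way should not improve the total.
5. Enter m/z = M/z + 1.007 for each, with M as the average mass. If the estimate holds, the channels are 1184.3, 1093.3 and 1015.3.
6. Flush and repeat the DMSO-free tune, since the additive lingers in tubing.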